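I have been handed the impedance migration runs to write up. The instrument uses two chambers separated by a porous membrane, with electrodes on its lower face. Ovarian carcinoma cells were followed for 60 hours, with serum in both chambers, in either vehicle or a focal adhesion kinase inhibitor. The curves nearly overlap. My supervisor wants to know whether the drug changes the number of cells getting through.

Those electrodes sense only attached cells. During a long run in serum, cells can cross and then fall off, so a drug that loosens anchoring could send more through without raising the curve. I need the lower chambers counted. I will set up matching removable inserts and measure underside cells, U, and floor plus viable floating cells, D, scaling each surface's mean field count by its area over the field area. Then I will report both and compare U + D, checking division and viability. For now, the curves describe only what stayed attached.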